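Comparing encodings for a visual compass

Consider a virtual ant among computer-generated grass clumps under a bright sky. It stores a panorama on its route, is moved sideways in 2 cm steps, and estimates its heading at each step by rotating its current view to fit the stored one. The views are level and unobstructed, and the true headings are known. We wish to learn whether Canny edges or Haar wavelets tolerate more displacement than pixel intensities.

The answer depends heavily on which pixels serve as the baseline. Raw greyscale is about the worst encoding in this habitat. At 1°/px, however, the same image with its sky set to zero performs as well as Canny edges and better than wavelets. A win over raw greyscale is therefore insufficient evidence that extracting features is worthwhile.

Prepare two pixel encodings, one raw and one with the sky zeroed, processing stored and current views identically. For these and each feature encoding, find the sideways displacement at which 10% of locations have heading errors above 22.5°. A larger displacement means a more tolerant compass.

Repeat at 0.5, 1, 2 and 4°/px, because the ranking changes with resolution. At 0.5°/px, use first-level vertical Haar detail magnitudes, which beat both pixels and edges in these views. Their advantage comes from fine detail and disappears with downsampling, and horizontal details become the better wavelet choice at coarse resolutions.

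Finally, tabulate both pixel scores at every resolution, and count an encoding as an improvement only where it exceeds the higher of the two on the same views.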